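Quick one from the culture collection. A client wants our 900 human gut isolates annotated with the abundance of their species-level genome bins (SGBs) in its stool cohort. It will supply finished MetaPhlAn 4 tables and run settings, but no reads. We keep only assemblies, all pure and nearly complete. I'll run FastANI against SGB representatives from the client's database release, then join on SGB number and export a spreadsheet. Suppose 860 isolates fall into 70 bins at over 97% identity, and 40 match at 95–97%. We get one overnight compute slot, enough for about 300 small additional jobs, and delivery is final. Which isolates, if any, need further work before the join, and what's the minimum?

It helps to follow one organism along both routes into the spreadsheet. On your side, its assembly receives the number of the closest representative genome. Contamination and incompleteness could distort that match, but your assemblies are pure and nearly complete. Using the client's release also removes the worry of changed numbering. The 40 weaker matches lie nearer the species boundary, although repeating a whole-genome comparison would add little.

On the client's side, the same organism becomes reads, and MetaPhlAn estimates its abundance only from those that hit selected marker genes. It never consults your FastANI result. Some closely related SGBs are reported together under one number with a group suffix, and a bin without usable markers has no row of its own. An isolate can therefore match its representative at 99% while its abundance sits under another number.

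At the join, that isolate would find no partner and look absent from the cohort. Removing the suffix would rescue only the member whose number names the group. So the risk reaches the 860 confident matches too, and checking only the 40 would miss it.

You cannot reprocess the stool, but you can turn an assembly into simulated reads and see what MetaPhlAn calls it. Testing all 900 exceeds your slot. Close matches within a bin should usually behave alike, so one can stand for the rest, while borderline isolates are less certain to carry the same markers and need individual runs.

Before joining, profile simulated reads from one isolate per confident bin and all 40 borderline isolates: 110 jobs, at about tenfold coverage, using the client's database and settings. Join on the returned labels, marking group abundances as shared and missing or mixed calls as unresolved, never zero. I expect most labels to agree, but cannot tell from identity alone which will not.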